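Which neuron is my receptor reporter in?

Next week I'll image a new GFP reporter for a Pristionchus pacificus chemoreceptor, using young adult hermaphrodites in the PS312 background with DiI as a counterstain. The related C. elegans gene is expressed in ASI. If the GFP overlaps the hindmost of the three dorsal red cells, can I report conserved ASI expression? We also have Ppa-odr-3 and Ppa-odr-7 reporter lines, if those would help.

Anchor that hindmost cell first, by staining separate batches of nontransgenic PS312 with DiI and DiO. If the only dorsal DiO cell on each side occupies the hindmost DiI position, it is AM2. Should they disagree, check your staining on C. elegans and trace the axons before choosing a name.

AM2 is well supported as ADL, even though its place in the row suggests ASI. No other amphid neuron has an axon that bypasses the commissure and splits into dorsal and ventral branches, and cytoplasmic GFP may let you see that route directly. Counting forward gives AM4 and then AM9, tentatively ASK and ADF.

Your other lines are useful for finding cells again. Ppa-odr-7 labels AM9 and AM7, while Ppa-odr-3 labels AM3 and, less reliably, AM4. They cannot confirm homology, because their cells were named from the same anatomy and the patterns differ in C. elegans.

If the dyes agree and your GFP is in that hindmost cell, report expression in AM2 (ADL) and drop the claim of conserved ASI expression.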